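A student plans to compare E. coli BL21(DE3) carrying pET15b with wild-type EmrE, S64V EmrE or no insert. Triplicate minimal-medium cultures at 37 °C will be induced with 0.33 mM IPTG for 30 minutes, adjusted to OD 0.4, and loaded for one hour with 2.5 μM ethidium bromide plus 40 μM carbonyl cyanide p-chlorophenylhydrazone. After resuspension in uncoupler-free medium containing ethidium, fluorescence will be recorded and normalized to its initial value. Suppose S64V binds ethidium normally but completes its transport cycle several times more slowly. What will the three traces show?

Ethidium fluoresces brightly when bound to cellular nucleic acids, so efflux lowers the signal. Once the uncoupler is removed and the proton gradient recovers, wild-type EmrE should clear the dye fastest, S64V more slowly and the empty-vector cells slowest.

Whole-cell efflux depends on pump number as well as turnover, so different expression could affect this comparison. Lower S64V expression would only slow its trace further, while erasing the difference would require several times more mutant protein. With the same vector, host and brief induction, and a single substitution that preserves binding, there is little reason to expect a large change either way. Expression would need measuring to derive a per-pump rate from the traces, but here slower cycling is given.

The expected order therefore holds. All three traces start at 1. Wild type falls quickly to a low plateau. S64V falls more gradually and may level off higher, because ethidium continues to leak in. The empty-vector trace stays highest, with some decline from the cells' native pumps.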